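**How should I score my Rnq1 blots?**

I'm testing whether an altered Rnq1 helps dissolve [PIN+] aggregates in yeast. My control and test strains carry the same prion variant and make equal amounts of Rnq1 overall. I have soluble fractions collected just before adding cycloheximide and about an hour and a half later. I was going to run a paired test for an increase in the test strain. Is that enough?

**Best answer:** Your later band reflects protein released from aggregates minus protein they captured meanwhile. Where capture dominates, the control band fades, and enhanced disassembly may only hold the test band steady. Your paired test would miss that.

Compute after/before for every culture, and test whether the altered strain's ratio exceeds the control's. Then repeat with and without 3 mM guanidine hydrochloride to inhibit Hsp104. Claim enhanced release only if guanidine also significantly lowers that ratio, bringing back the decline. The evidence comes from Sup35, so measure how your Rnq1 control behaves under both treatments.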